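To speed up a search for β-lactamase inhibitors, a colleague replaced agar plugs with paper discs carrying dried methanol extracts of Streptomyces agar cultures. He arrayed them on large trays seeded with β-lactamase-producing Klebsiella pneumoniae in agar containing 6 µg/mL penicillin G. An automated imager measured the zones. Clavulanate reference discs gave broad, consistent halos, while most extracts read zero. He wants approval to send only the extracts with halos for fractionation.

A shortlist drawn from these trays could exclude extracts that contain real inhibitors. With so little penicillin present, the enzyme left working after partial inhibition can probably still protect the bacteria. No imager can measure a zone that never forms, and a potent reference disc says nothing about sensitivity to faint activity.

Before choosing, he should run every extract on trays containing 0, 6 and 60 µg/mL penicillin G. These take 0, 10 and 100 µL of a 60 mg/mL stock for each 100 mL of agar. Solvent-only discs should leave no halo, and background growth should be even. If the top dose thins the lawn, he should titrate down until it does not.

He should shortlist extracts whose halos require penicillin, including those active only at 60, then check that they block nitrocefin hydrolysis by cell-free indicator extract against a solvent control. Halos on the drug-free tray reveal antibiotics, which can conceal inhibitors. Support for 60 µg/mL is narrow and comes from plugs, so a clavulanate dilution series would help check sensitivity with discs.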